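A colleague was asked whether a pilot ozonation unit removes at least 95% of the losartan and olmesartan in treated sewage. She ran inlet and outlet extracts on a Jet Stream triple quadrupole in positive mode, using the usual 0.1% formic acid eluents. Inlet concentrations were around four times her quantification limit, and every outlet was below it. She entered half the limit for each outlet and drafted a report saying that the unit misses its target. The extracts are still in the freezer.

These data cannot support that verdict. Removal is 100 × (1 − outlet/inlet), so she knows only that it exceeds about 75%. Demonstrating 95% requires a limit no higher than one twentieth of the inlet concentration, five times lower than hers.

The eluent is the first place to look. Although sartans are measured as [M+H]+, formic acid can forfeit about nine tenths of the signal available with 1 mM ammonium fluoride on this source. Anyone expecting fluoride merely to double the response would wrongly dismiss the change as insufficient.

She should run replicate 5 ng/mL standards under each condition, with a thorough flush between them and wide retention windows, and calculate each drug's ratio of mean areas. This check matters because the tenfold gain is not widely confirmed and varies among sartans. Her new limit is the concentration giving a signal-to-noise ratio of 10 on the weaker transition.

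If that limit suffices in spiked outlet extract, she can rerun the samples with labeled internal standards and recalculate removal. Any outlet still below the limit should yield a lower bound on removal.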